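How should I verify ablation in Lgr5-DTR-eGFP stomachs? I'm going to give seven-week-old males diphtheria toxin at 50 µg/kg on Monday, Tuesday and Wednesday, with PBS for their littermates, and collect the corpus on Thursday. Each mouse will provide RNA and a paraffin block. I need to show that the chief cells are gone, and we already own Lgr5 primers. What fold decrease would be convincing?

Don't set a fold cutoff yet. On Thursday, chief cells can be gone with no decrease in Lgr5 qPCR, and in situ hybridization can stay positive, because surviving gland and isthmus cells express Lgr5.

Stain your sections for gastric intrinsic factor (GIF) and count positive cells blind in vertically cut glands. Depletion is 1 − (GIF+ cells per gland ÷ control mean).

Labs disagree on the mRNA result, so compare GIF, H&E and qPCR in at least three mice per group. If the chief cells vanish while Lgr5 holds, go with the staining.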